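Size-exclusion chromatography is used to see whether purified proteins travel as a complex. Clean trimers of the synaptic scaffold gephyrin, mixed in buffer with a shortened form of its partner collybistin, do not. Larger gephyrin assemblies or added brain lipids allow the complex, probably by favouring a gephyrin self-contact.

Beads coated with a malaria protein are used to measure how well antibodies promote engulfment. They need much more antibody than live parasites, possibly because the native coat is denser, or because handling differs. In each case, the reduced system understates what the fuller one can do.

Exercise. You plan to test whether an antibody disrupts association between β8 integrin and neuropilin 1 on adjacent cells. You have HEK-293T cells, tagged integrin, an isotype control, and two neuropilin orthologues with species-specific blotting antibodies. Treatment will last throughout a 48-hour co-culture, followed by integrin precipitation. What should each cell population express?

Solution. Assigning one protein to each population would create another minimal system, with the lone integrin corresponding to gephyrin in plain buffer. Analogy cannot identify what is missing, but for this pair it is known: detectable capture from neighbours requires added neuropilin in the integrin's own cell. Without it, treated and control lanes would both be blank, leaving no inhibition to measure. The beads respond to a higher dose, whereas this assay needs another component.

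Transfect one population with integrin plus the first orthologue, and the other with only the second. Mix after 24 hours. Blot specifically for the second orthologue, since the first can be recovered within a single cell. Confirm that its signal exceeds no-bait, empty-vector neighbour and combined-lysate controls. Then compare signal per unit of recovered integrin between antibody and isotype treatments.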